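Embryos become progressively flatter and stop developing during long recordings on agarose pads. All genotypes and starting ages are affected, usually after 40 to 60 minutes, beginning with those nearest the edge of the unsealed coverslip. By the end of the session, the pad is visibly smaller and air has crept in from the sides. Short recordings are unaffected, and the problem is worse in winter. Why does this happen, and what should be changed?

The pad is drying out. Water evaporates from the open edges, the agarose shrinks, and the coverslip is drawn down onto the embryos while the remaining buffer becomes more concentrated. Embryos at the edge are affected first, and heated indoor air in winter is drier, which speeds up the loss.

Sealing the mount should solve it:

- Make each pad just before use, with 2 to 3% agarose in your usual buffer. Use two layers of tape as spacers, since a thicker pad holds more water.
- Trim the pad slightly smaller than the coverslip, place the embryos near the center, and fill the surrounding gap with buffer without floating the coverslip.
- Seal all four edges immediately with melted petroleum jelly or VALAP (equal weights of petroleum jelly, lanolin and paraffin). Blot the glass first so the seal sticks, and keep the sealant only just molten. Avoid nail polish, whose solvents can harm embryos.
- Transfer few embryos and as little bacteria or debris as possible, because these use up oxygen in a sealed mount.

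To confirm the fix, leave one sealed and one unsealed slide beside the microscope for the length of a recording. The sealed pad should keep its size and its embryos should keep developing. Then run a full recording and check that the imaged embryos go on to hatch. If the pad still shrinks, look for gaps at the corners.

If embryos keep their shape but still arrest, compare them with unilluminated ones on the same slide. Arrest only in the imaged field calls for less light, while arrest throughout suggests low oxygen or a warm stage. For recordings lasting many hours, a good fallback is a glass-bottom dish with the embryos attached by poly-L-lysine under plenty of buffer.

Treat the later parts of existing recordings cautiously, since compression can alter development before it stops.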